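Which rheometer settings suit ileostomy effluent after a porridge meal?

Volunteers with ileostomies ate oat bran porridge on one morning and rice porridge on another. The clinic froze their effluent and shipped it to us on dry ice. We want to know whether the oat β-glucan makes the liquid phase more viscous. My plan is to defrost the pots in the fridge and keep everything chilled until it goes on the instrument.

You can use 20°C and 129 s⁻¹, but preparation matters far more. With previously frozen effluent, keeping everything chilled could conceal the entire oat effect, probably because β-glucan clumps during freezing and does not redissolve in the fridge.

Stir each defrosted pot and centrifuge a sample (12,000 × g, 10 minutes). Keep half the liquid unheated. Give the other half 10 minutes at 80°C in a tightly capped tube, mix it and let it cool. Run both halves at the same settings, leaving room for readings over a hundred times higher after heating.

The rice samples need exactly the same handling, as even control digesta thickens when heated. For each volunteer, subtract the heated rice value from the heated oat value, and present the unheated pair alongside.

This approach rests on sparse animal evidence, and the thickening it recovers may differ from that in the intestine. Try to measure a few collections before they are frozen. Dividing their stored readings by the fresh ones will show how close you get.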